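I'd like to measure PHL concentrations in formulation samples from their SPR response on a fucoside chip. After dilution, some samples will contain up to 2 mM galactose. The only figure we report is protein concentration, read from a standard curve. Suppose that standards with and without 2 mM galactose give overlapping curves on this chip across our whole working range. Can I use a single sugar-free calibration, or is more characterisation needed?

A single calibration will do. Lack of competition becomes misleading when someone takes it to mean that a sugar does not bind. PHL holds free galactose, with a dissociation constant of around a millimolar, in pockets apart from those for fucose. Anyone wanting to declare a sugar inert toward the protein would need to measure binding in solution, for instance by calorimetry.

You report only concentration, so what matters is whether galactose changes the response on the fucoside chip. Your paired standards answer that directly, on the same surface and at the highest galactose level you will meet. Whatever galactose is bound in the samples is also bound in the spiked standards, and overlapping curves show that it leaves the readout unchanged. An affinity measurement would not alter any number you report.

Prepare the sugar-free standards in running buffer, and dilute the samples into their range. Keep flow rate and injection time fixed, and subtract the reference channel as usual to remove bulk refractive index differences. Then read every sample from that one curve.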